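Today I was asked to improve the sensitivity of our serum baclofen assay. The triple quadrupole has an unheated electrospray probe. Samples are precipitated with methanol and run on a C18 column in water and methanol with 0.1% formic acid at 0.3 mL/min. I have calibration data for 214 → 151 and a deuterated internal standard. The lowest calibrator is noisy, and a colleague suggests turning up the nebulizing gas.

Is there any reason that more gas would work against me? It can when a small polar amine leaves an unheated probe in acetonitrile-rich eluent. Higher gas and liquid flows can then push the signal into an acetonitrile adduct, 41 m/z units above [M+H]⁺, and drying may fail to bring it back. In that case the adduct can be the better precursor.

Here, though, the organic solvent is methanol in both the extraction and the mobile phase. There is no acetonitrile to form that adduct, so I have no reason to build a transition from m/z 255.

I'll keep 214 → 151 and tune normally. I will raise the nebulizing gas in steps at the working LC flow, inject a low serum extract several times at each setting, and choose the best reproducible signal-to-noise ratio. Then I'll adjust the drying conditions and collision energy, fix the settings, and recalibrate using area ratios to the deuterated standard. Replicates at the lowest level need accuracy within ±20% and a CV no greater than 20%.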